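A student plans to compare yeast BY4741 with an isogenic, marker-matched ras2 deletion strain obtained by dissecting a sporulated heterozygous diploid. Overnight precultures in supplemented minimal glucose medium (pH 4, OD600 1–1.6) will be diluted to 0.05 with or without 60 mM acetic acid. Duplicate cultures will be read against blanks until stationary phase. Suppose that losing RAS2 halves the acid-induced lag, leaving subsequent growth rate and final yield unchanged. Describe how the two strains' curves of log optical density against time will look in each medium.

The shape of these curves depends mostly on when growth starts. At pH 4, about 85% of the acetic acid is undissociated and can enter the cells, so 60 mM should impose a substantial adaptation period. Your precultures should still be growing on glucose at OD600 1–1.6, which limits any difference in lag caused by one strain being deeper into stationary phase.

One concern is that a difference could belong to the particular isolate, through a mutation picked up during construction or storage. To change the picture, that mutation would have to shift the acid lag by about as much as the deletion does, or noticeably alter growth rate. That is unlikely here. The strains are isogenic and marker-matched, and a segregant from a heterozygous diploid has had little time under selection for suppressors, because the intact RAS2 copy covered the deletion until sporulation. A second segregant or complementation would strengthen the eventual attribution, but there is no reason to expect different curves.

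Without acid, expect the two curves to lie nearly on top of each other, with little lag, a straight exponential rise from 0.05 and a similar plateau. With acid, both will stay roughly flat near the starting density before rising, probably less steeply and perhaps to a lower plateau than without acid. The ras2 curve will leave the baseline in half the time, then climb parallel to the wild type and level off earlier at the same height. For illustration, if the wild type lags for 20 hours, the mutant will lag for 10, and its rising curve will sit 10 hours to the left. The vertical gap will open, stay constant while both grow exponentially, and close as the wild type reaches the plateau, so a final reading alone would miss the effect.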